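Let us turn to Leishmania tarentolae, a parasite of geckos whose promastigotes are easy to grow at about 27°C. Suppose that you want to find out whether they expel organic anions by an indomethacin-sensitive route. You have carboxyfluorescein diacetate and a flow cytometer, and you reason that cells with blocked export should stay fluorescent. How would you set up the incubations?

Most of us would do everything at the growth temperature and take a flat result to mean no transport, but that can overlook export that is really there. In a relative, Trypanosoma cruzi, indomethacin leaves only a small share of Y strain epimastigotes bright at 27°C. At 37°C, it shifts something like a third to a half of them. Whether Leishmania responds in the same way is an open question, so 37°C is your first choice to try, and a matching 27°C set is your check.

Give the cells half an hour with 5 µM carboxyfluorescein diacetate in RPMI containing glucose, followed by half an hour in RPMI without dye. Treated tubes get 600 µM indomethacin during both periods, and every tube stays at its assigned temperature. Draw a separate gate for each temperature from its own solvent control. Add a dead-cell stain, since this organism may tolerate the heat or the dose poorly. Then base your conclusion on the living cells, with the 37°C result in hand before you judge a weak shift at 27°C.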